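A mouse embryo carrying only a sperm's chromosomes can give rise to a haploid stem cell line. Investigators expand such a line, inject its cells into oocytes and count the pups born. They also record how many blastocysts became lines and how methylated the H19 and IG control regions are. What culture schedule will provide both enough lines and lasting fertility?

A useful line must first become established and then retain its imprints.

Establishment is decided early. Outgrowths lacking serum fail to passage, and those lacking inhibitors yield fewer lines. Both are therefore needed at plating.

Retention is decided over many divisions. The methylation comes from sperm and must be copied each cycle. Once lost, it is not restored by genome-wide remethylation, so losses can accumulate. Conventional 2i depletes it, and replacing the MEK inhibitor with a Src inhibitor still allows gradual erosion in serum medium.

Serum's benefit thus comes early, while its apparent cost grows with time. This fixes the schedule:

1. Keep feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF constant.
2. Plate zona-free blastocysts in supplemented DMEM with 15% serum.
3. After one or two passages, move permanently to serum-free N2B27, sorting regularly for haploids.

The evidence covers few lines and does not separate serum from other medium differences. Verify both regions by bisulfite sequencing early, late and after cloning.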